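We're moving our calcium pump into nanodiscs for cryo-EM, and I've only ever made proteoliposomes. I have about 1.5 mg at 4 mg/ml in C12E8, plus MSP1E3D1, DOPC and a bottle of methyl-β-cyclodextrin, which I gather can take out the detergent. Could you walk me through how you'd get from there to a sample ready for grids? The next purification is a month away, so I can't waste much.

I'd spend about 200 µg on pilots, then scale up the best, keeping half the protein in reserve. Cyclodextrin suits this because it captures detergent without beads that adsorb protein. I'm assuming a SERCA-like pump of 110 kDa.

1. Dry the DOPC thoroughly and dissolve it at 10 mM in 30 mM C12E8, adding more if it isn't clear. Make 100 mM cyclodextrin (about 130 mg/ml). Use your pump's preferred buffer, including calcium, with glycerol below 3% in the assembly.
2. Practise on empty discs at about 110 DOPC per MSP, following step 4. Try 1, 1.5 and 2 cyclodextrins per C12E8. Take the lowest dose giving a sharp SEC peak, as excess extracts lipid. Check that a little pump stays active after 20 minutes at 30 °C. If not, use the lowest temperature that gives sharp discs and preserves activity.
3. Set up three 50 µg pilots (0.45 nmol pump), each with 2.3 nmol MSP (75 µg) and 60, 80 or 100 DOPC per MSP, in about 100 µl. Mix pump and lipid for 15 minutes on ice, then add MSP for 30 minutes. Everything should stay clear.
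4. Prewarm for 5 minutes at 30 °C, then mix in the cyclodextrin all at once, counting the detergent in both protein and lipid stocks (concentrators retain C12E8). Leave at 30 °C for 10 minutes, or 15 at millilitre scale. Although DOPC stays fluid on ice, cold assembly with cyclodextrin gives fewer, less uniform discs, probably because lipid exchange lags behind detergent capture. Chill, then spin at 20,000 g for 10 minutes.
5. Run a small Superdex 200 Increase column cold, without detergent. Choose a symmetric peak containing both proteins, with little void and good calcium-dependent ATPase activity.
6. Scale to 600 µg at the same concentrations. Remove empty discs using a tag unique to the pump, or otherwise take the leading SEC fractions, checked by gel. Use glycerol-free SEC buffer.
7. Check by negative stain, concentrate to 1 to 3 mg/ml, add your state-trapping ligands and freeze grids that day, using 3 µl each.

Unlike with proteoliposomes, cloudiness means trouble, usually excess lipid. If the empty discs never sharpen, switch to Bio-Beads at 0.5 g/ml overnight. Snap-freeze the reserve now in aliquots, provided your pump tolerates thawing.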